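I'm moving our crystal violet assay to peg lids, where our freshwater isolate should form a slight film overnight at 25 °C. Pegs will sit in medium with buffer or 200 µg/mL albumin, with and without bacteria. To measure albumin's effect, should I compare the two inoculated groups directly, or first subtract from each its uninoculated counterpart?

The choice turns on whether a background measured without growth stays the same during growth. If organisms suppress it, deducting the full amount eats into the real signal.

Albumin probably coats a sterile peg and binds dye, while your isolate might consume or displace it. You would then credit albumin with preventing a film that is still there.

In wells, added protein can stain more by itself than in a culture, so subtracting it can fake inhibition. On pegs, treat that as a possibility to check. Plot all four groups raw: sterile albumin pegs that are clearly darker than inoculated albumin pegs would confirm the problem, though lighter ones wouldn't exclude it. Compare the inoculated groups directly across independent runs, with sterile buffer pegs as their shared blank, and report albumin's sterile staining separately. If albumin seems to increase the film by less than that interference, check with viable counts from the pegs.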